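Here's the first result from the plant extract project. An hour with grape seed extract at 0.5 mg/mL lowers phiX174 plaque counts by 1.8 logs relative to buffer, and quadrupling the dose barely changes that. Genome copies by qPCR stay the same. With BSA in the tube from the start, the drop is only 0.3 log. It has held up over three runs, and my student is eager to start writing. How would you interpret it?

The likeliest explanation is that grape seed tannins bind the capsids, clumping the phage or blocking attachment. BSA competes for tannins, which fits the protection, and unchanged qPCR shows only that the target DNA is still there. You have a reproducible loss of plaque-forming units, but haven't yet shown irreversible inactivation. The plateau fits aggregation, since a clump gives one plaque, though limited extract solubility or a less susceptible fraction could also cause it.

I'd run three checks:

- Try reversing the effect by diluting treated phage into BSA or about 0.1% Tween 80 after the hour. Recovery indicates reversible binding or clumping, while no recovery could mean either lasting inactivation or stable clumps.
- Look for aggregates of intact particles by electron microscopy, or spin briefly and run qPCR on the supernatant and pellet alongside untreated phage.
- Add phage to extract already diluted to the plated concentration, to exclude effects on the host or assay. This won't rule out clumping during treatment.

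A time course and doses below 0.5 mg/mL would also show where the plateau begins. Plate several dilutions at each time and calculate their titers separately. Titers that repeatedly rebound or disagree between dilutions suggest clumping and shouldn't be averaged, though consistent ones don't exclude it.

Your student can draft the methods and results now, using "reduced plaque titer" and holding off on "virucidal". Give the BSA result prominence, because it suggests the extract will do much less in protein-rich foods or on dirty surfaces.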